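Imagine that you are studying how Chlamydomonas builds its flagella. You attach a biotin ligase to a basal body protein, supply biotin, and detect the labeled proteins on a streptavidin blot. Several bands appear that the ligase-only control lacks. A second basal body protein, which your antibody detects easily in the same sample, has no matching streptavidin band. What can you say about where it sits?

The usual approach reads darkness as closeness, but that assumes all proteins accept biotin equally. Signal is roughly local amount times proximity times ability to accept biotin, and that last factor can dominate. Even the protein carrying the ligase can stay faint.

So move the ligase onto your missing protein. If it labels your first bait strongly, yet barely labels itself or its untagged copies, it is probably a neighbor and a poor substrate. Two negatives leave the question open. Evidence for this behavior is narrow, so test each protein before assuming it.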